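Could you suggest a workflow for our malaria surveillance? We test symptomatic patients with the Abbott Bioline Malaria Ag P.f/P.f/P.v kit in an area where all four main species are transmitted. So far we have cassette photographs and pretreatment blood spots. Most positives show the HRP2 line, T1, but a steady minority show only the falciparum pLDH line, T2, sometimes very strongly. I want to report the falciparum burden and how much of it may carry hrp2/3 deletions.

Start by giving that minority its own category, "malaria positive, species unresolved". Please don't file it under falciparum while awaiting confirmation. On this kit, most malariae and ovale infections seem to light up T2 and nothing else, and a strong line is no reassurance. If true HRP2-negative falciparum is rare, these species could inflate its apparent frequency several times over.

Have clinicians treat these patients straight away according to national policy, with a regimen effective against falciparum.

Next, run PCR for all four species on their spots. Move a case into the falciparum total, and on to deletion testing, only when PCR finds falciparum. Tell the clinics about ovale cases so they can assess the need for anti-relapse treatment.

If your report is due first, include the unresolved group in overall malaria positivity. Give falciparum positivity without it, then with it as a clearly labelled sensitivity analysis.

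Finally, experience with this cross-reaction differs among laboratories, so measure it yourself. Type some samples from the other line patterns too, and calculate how often each species triggers T2.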